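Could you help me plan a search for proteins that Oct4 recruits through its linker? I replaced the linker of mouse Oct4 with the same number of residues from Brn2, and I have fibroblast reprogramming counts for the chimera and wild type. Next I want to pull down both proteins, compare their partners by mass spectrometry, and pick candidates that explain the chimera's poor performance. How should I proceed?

First establish that the linker is all you changed. It adjoins the basic cluster that opens the homeodomain. If the donor's cluster is longer, an equal-length exchange can bring in an arginine or lysine from it. That could impair DNA binding, and your pull-down would lose chromatin partners for reasons unrelated to the linker.

1. Mark the complete basic run in each parent, including residues ahead of the formal domain boundary.
2. Match the runs at both ends, with a gap inside the shorter one.
3. Read your plasmid's junction. Brn2 sequence should stop before its own cluster, and Oct4 should resume with its entire cluster. Otherwise, rebuild it that way, even if the length changes.
4. If you rebuild, repeat the colony assay with both chimeras and wild type at matched expression. Only the shared defect can be assigned to the linker.
5. Run the pull-downs with the version that preserves Oct4's cluster, and rank partners by their loss relative to recovered bait.

The evidence for this precaution comes from one paralog pair, so step 4 tells you whether it matters for yours.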